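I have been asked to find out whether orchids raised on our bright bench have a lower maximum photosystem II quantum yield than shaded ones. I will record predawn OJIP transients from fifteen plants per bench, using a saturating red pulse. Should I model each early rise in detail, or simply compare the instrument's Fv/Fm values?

Routine outputs can hide a simplification whose error lands in the result. Ignoring the initial burst of pollutant uptake by plastics, for instance, inflates fitted rates and can reorder materials. The JIP-test similarly ignores excitation sharing, which probably differs between these benches and could reorder their fluxes per reaction centre.

But that error enters through the initial slope, and my question never uses it. Maximum yield is estimated from the starting and peak fluorescence, regardless of the path between them. A connectivity correction would scale trapping and absorption equally, leaving their ratio, Fv/Fm, exactly where it was.

I will take the instrument's Fv/Fm, one value per plant, and compare the benches directly.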